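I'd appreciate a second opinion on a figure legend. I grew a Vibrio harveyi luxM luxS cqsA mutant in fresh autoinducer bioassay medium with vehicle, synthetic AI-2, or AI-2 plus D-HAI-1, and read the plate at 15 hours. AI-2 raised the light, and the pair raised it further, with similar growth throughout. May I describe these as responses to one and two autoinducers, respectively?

Yes, those labels are right. Late readings can mislead when cells retain CqsA, because accumulated CAI-1 may join the added signal and make it look powerful on its own. Your strain lacks cqsA as well as the other two synthases, and fresh medium supplies no CAI-1, so the blend is the one you added.

Report blank-corrected light per unit optical density relative to vehicle, with replicate variation, and state the genotype and read time. Response sizes are inconsistent across laboratories, so confirm yours with an independent culture.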